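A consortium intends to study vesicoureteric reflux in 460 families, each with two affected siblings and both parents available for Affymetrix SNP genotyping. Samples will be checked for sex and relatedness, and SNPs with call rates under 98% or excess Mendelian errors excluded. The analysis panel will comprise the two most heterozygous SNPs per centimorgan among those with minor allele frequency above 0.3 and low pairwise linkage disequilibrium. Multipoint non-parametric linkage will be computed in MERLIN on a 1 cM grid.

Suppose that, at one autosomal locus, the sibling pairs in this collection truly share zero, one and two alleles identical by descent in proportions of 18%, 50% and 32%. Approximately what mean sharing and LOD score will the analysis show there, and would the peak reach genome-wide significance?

Your proportions give mean sharing of 0.32 + 0.50/2 = 0.57, or 1.14 alleles per pair, against 0.50 under no linkage. With 460 independent pairs, the null standard error is the square root of 0.125/460, about 0.0165. That gives Z of about 4.25 and, dividing its square by 4.605, a LOD near 3.9 if inheritance is fully observed.

The main question is how much information the SNPs lose. Falling below the conventional sib-pair threshold of 3.6 would take a loss of roughly 8 to 10%. Individual SNPs are weakly informative, but you have two highly heterozygous ones per centimorgan and both parents typed, so informative markers lie much closer together than crossovers do. I would estimate a loss of only a few percent, except near a chromosome end or a gap in coverage. Parental genotypes and pruning also make inflation from linkage disequilibrium negligible.

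Genotyping errors that pass Mendelian checks can mimic recombination and reduce apparent sharing. After your filters they should be rare, though the narrow margin makes it worth running MERLIN's unlikely-genotype detection.

Expect mean sharing close to 57% and a LOD of roughly 3.7 to 3.9, with a pointwise P of around 1 to 2 in 100,000. The peak should narrowly reach genome-wide significance. This holds because those proportions describe your actual families. If they were only population expectations, sampling variation would leave the chance of significance a little better than even.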